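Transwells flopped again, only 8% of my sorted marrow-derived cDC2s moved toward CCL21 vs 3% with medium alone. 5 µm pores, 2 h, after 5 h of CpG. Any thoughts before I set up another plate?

My best bet is that 5 h of CpG is too short for good CCR7 expression. Try 16 to 24 h, ideally stimulating the bulk culture and sorting afterwards, since purified cDC2s survive poorly overnight.

Before plating, check viability and stain for CCR7 at 37°C:

- If CCR7 is still low, try 100 ng/mL LPS instead. In FLT3L cultures, also check for CD115+ CX3CR1+ precursors, which can fill half the cDC2 gate and may dilute your migrating cells. If present, sort the double negatives.
- If CCR7 is high, suspect the chemokine. Test fresh CCL21 at 100, 300 and 1,000 ng/mL, with 200 ng/mL CCL19 as a positive control.
- If unsorted cDC2s migrate and sorted ones don't, use a 100 µm nozzle and rest them for 1 to 2 h.

Keep the 5 µm pores and allow 3 h. Collect the lower well with cold EDTA, as migrated DCs can stick, and count with beads against an input well.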